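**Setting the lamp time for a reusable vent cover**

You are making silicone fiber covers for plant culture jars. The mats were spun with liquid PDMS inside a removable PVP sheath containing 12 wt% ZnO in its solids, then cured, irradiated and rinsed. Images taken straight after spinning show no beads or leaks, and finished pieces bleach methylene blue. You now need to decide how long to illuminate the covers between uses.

**Check first.** Measure airflow through a fully rinsed, dry cover and image it again. A cleaning schedule is useless if the cover seals the jar.

**Likely fault.** ZnO spun next to uncured silicone can leave an almost impermeable film holding only around 1 wt% oxide. The sheath conceals the trouble by supporting the fibers until it dissolves. Bleaching is no reassurance, because a sealed surface can also be photocatalytic. Impaired crosslinking and mixing between the layers are possible causes, but neither is established.

**Remedy.** If the fibers have merged, lowering the ZnO content of the sheath is unlikely to help. Remake the covers so that the silicone has set before it meets any oxide.

1. Spin with a plain PVP sheath, collecting on mesh at 100 °C. Make several extra mats as controls, since airflow varies even without particles.
2. Hold the mats at 100 °C for 24 hours.
3. Strip the sheath with three ethanol rinses.
4. Submerge each supported mat in isopropanol containing 0.1–0.35 mg/mL ZnO, supplying 4–14% of the membrane's mass. Divide the ZnO mass by the concentration to get the volume. A 30 mg cover supplied at 10% needs 3 mg, or 15 mL at 0.2 mg/mL. Expect clumps if you supply much over a fifth of its mass.
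5. Irradiate at 365 nm and 5 mW/cm² for two hours, then rinse and dry.
6. Confirm that the fibers remain distinct and pass enough air for your jars. For reference, masks pass roughly 80–180 L/(m²·s) at 100 Pa.
7. Test particle capture separately, because alcohol removes electrostatic charge.

**Return to the schedule.** Run bleaching time courses on covers that pass, alongside UV-exposed covers without ZnO. Choose the smallest loading that cleans adequately within a practical lamp time.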